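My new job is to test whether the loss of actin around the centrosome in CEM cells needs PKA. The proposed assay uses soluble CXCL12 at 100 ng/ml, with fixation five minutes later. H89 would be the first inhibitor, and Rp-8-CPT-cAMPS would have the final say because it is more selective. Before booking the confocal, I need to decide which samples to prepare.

Giving the selective drug the final say at this dose would produce a misleading negative. With 100 ng/ml CXCL12, H89 lessens centrosomal actin loss in CEM cells and Rp-8-CPT-cAMPS fails to. With 25 ng/ml, the antagonist partly counters the loss. So the addition I need most is a fourfold weaker stimulus.

I'll pretreat for 30 minutes with vehicle or 200 µM antagonist, split each suspension among 0, 25 and 100 ng/ml CXCL12, and fix at five minutes.

The arithmetic matters too. The antagonist raises centrosomal actin in resting cells, so a brighter centrosome after stimulation could simply reflect a higher start. For each pretreatment, I'll calculate loss as its own resting intensity minus its stimulated intensity. A smaller loss with the drug counts as inhibition, provided the vehicle sample still shows a clear drop.

I shouldn't demand a flat response, since actin can still fall under the antagonist while staying above the untreated resting level. I'll book time for those six samples plus the H89 set, and judge the antagonist at 25 ng/ml.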